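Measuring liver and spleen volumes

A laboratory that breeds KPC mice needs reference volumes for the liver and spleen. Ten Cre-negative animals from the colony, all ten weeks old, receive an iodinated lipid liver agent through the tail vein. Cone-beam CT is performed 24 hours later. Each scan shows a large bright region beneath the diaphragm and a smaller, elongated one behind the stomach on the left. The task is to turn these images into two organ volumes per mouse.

The standard technique is to select bright voxels with a threshold and count them. Its weakness is that any other enhanced tissue can be counted too. This matters in mice bearing spontaneous KPC pancreatic tumours, which slowly accumulate the liver agent Fenestra LC despite their dense stroma. Limited, qualitative evidence indicates that parts of such a tumour can match liver at 24 hours and that enhancement can persist for six days. In those animals, the mass must be located independently, for example by ultrasound, and excluded by hand.

These ten mice, however, lack Cre. Their conditional mutant alleles have not been activated, so they do not develop the model's pancreatic tumours. The bright regions can be read as liver and spleen, and ordinary thresholding is appropriate.

1. Confirm that all scans share the same acquisition and reconstruction settings and that both organs lie fully within the field of view.
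2. Measure the mean intensity in the liver, the spleen and nearby muscle, avoiding large vessels and streak artefacts.
3. Set a starting threshold for each organ midway between its mean and that of muscle. Apply the same rule to every mouse.
4. Place a seed in each organ and grow a connected region above its threshold.
5. Review the outlines in all three planes. Remove ribs and vertebrae, and separate the organs wherever they touch. Treat the gallbladder and large vessels consistently across animals.
6. Multiply each voxel count by the volume of one voxel. For cubic voxels 0.2 mm wide, that volume is 0.008 cubic millimetres.
7. Report the two volumes with body weight, contrast dose and time since injection, so that later measurements can be made under matching conditions.

No additional imaging or tumour exclusion step is needed for this group.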